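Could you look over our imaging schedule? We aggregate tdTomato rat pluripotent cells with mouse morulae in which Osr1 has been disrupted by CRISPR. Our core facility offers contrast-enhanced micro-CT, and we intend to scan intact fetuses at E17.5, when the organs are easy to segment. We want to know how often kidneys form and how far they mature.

Move the harvest to E13.5. Fetuses with enough rat cells to build kidneys, around 30–40% in the tail, are not expected to live past E14.5, so your scans would probably capture only unrescued survivors among the knockouts. Before fixation, dissociate each tail, measure its tdTomato fraction by flow cytometry, and genotype the unlabelled cells. Graph kidneys per embryo against that fraction for each genotype. The cutoff is tentative, so locate your own, and treat absence at low contribution as inconclusive. Assess maturation by growing some unfixed kidneys on filters for five to seven days.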